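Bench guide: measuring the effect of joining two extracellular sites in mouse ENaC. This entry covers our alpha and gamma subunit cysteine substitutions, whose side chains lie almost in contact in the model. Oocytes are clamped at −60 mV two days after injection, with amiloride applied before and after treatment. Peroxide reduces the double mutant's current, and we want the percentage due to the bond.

1. Include both single mutants alongside wild type and the double throughout. Peroxide can inhibit through one free cysteine, so wild-type normalization alone can exaggerate the bond's effect.
2. Test 10 mM DTT for two to five minutes to detect preformed bonds. Reduce and wash if they are present.
3. Pulse fresh cells with 1 µM copper sulfate for about 40 seconds, which can link without depressing control currents. Run wild type first, since experience covers only one pair.
4. Rinse, then add DTT for one minute. Linking should be double-specific, stable to rinsing and reversed by DTT.
5. Expose other cells to 0.045% peroxide for three minutes, rinse for one and reduce for two. Excess, unrecovered loss in a single indicates side oxidation.
6. Express amiloride-sensitive current as R = after/before, and calculate 1 − R_double × R_wildtype / (R_single1 × R_single2). This removes the separate cysteine effects only approximately, so report whole-cell inhibition from the reagent that changes the controls least.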